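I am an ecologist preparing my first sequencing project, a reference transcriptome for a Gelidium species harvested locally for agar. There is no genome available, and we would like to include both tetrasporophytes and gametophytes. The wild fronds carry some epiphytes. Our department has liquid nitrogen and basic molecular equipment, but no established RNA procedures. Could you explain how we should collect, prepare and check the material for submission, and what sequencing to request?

I would extract each stage separately, sequence stranded poly(A) libraries on Illumina, and assemble them together. Extraction varies with species and season, so practise in triplicate on spare fronds first.

1. Collect fertile fronds and confirm their stage under a microscope, since the stages look alike when sterile. Aim for three to five separate individuals each of tetrasporophytes and male and female gametophytes, if available. Remove cystocarps, which contain another generation. Keep vouchers and confirm the species by rbcL or COI barcoding.

2. Choose clean young branches, brush off epiphytes, and rinse in sterile seawater. Blot and freeze 100 mg portions in liquid nitrogen promptly, then store at −80 °C.

3. Using gloves and RNase-free plastics, grind to a fine powder without thawing. Use a standard plant RNA kit with guanidine lysis and silica columns, handling any mercaptoethanol in a fume hood. Vortex the frozen powder straight into the buffer at room temperature, since heating releases agar. Spin at 15,000 g for five minutes, take only the clear supernatant forward, and include a DNase treatment. If the lysate gels, halve the tissue. Despite the agar, this usually gives more RNA from Gelidium than CTAB with LiCl precipitation or a kit for polysaccharide-rich plants. It also tends to keep the RNA more intact, because RNases are inactivated quickly and handling is brief. CTAB is a fallback if your trial fails, or the facility may extract for you.

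4. Aim for 1 µg by Qubit, absorbance ratios near 2, and sharp ribosomal peaks on a Bioanalyzer or TapeStation. Plastid rRNA can lower the integrity score, so ask the facility to judge the trace. Ship on dry ice.

5. Request 150 bp paired-end reads, with about 30 million pairs per sample. Poly(A) selection removes most bacterial RNA, although not that of algal or animal epiphytes. PacBio Iso-Seq on pooled RNA is worthwhile if you need full-length transcripts.

6. Assemble with Trinity or rnaSPAdes, check completeness with BUSCO, and filter contaminants taxonomically. Red algae have reduced gene sets, so expect some missing BUSCOs.

Keep individuals in separate libraries, so that you can compare stages later, and freeze spare tissue from each.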